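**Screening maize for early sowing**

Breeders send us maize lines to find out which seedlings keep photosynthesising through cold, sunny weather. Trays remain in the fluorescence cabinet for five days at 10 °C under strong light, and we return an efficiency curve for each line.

Each point comes from firing a saturating flash at the same seedlings.

1. **Start with hourly readings.** Faster schedules can substantially inhibit chilled Arabidopsis despite adding little light, and could distort maize rankings.
2. **Keep any daytime dark step near two minutes.** Longer ones may add stress.
3. **Test the schedule for all five days.** Evidence is sparse, and maize may differ. Compare daily Fv/Fm and one final ΦPSII against equally chilled and lit seedlings otherwise flashed only before dawn. Widen the interval if hourly seedlings score lower.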